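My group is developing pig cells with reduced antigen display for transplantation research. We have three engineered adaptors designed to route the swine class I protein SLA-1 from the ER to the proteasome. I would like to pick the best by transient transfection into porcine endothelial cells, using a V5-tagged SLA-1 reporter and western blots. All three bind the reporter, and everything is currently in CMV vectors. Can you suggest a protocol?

The customary protocol fixes a strong CMV reporter and raises the adaptor dose, but this can make every candidate look poor. Surplus reporter probably overloads native ubiquitination and extraction proteins, which no amount of adaptor replaces.

Give SLA-1 a more modest promoter instead. SFFV U3 is a candidate, although its support is qualitative and from HeLa, so measure its output in your pig cells. With total DNA unchanged, scan about 50 to 500 ng of reporter per well in six-well format and keep the least that quantifies well. Then titrate each CMV adaptor, avoiding excesses that hide selectivity.

Score survival as (SLA-1 with adaptor / SLA-1 without), divided by the same quotient for an unrelated V5-tagged protein in the reporter vector. Should survival fall when you reduce the reporter, keep reducing until the score is stable, and choose your adaptor there. The CMV reporter is acceptable if it gives that same score. Run a known sensitive substrate before accepting a negative result, and validate the winner with a pulse-chase.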